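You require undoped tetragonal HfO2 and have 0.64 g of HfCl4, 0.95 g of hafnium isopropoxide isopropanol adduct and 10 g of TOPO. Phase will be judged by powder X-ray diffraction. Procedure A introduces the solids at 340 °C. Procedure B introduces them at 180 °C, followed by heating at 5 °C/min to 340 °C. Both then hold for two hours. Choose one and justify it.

Model answer: An electron beam can alter these crystals, but that worry is irrelevant when phase is judged with X-rays.

The real distinction is that B lets reaction begin while conditions are still changing. Where several structures are possible, the conditions at a crystal's birth can count for more than those at which it is later kept.

In B, birth probably occurs between 200 and 340 °C and favours lengthwise growth. The result is monoclinic rods, so the batch is lost despite its correct final temperature.

Choose A, because premixed solids dropped into fully heated TOPO give tetragonal dots, probably stabilised by their surface energy. Mix the powders in a glovebox, wait until the solvent reaches 340 °C, and add them in a single portion against argon, stirring vigorously with a shield and hood venting. For slightly smaller dots that are still tetragonal, make the addition at 390 °C.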